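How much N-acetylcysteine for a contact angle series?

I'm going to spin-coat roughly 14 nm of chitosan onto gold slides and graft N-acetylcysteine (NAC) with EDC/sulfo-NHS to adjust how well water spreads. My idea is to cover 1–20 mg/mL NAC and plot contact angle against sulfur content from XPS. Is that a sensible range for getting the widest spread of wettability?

First compare each film's thickness with a slide soaked only in buffer, using ellipsometry, and drop any that come out thinner. Your kind of film thins at 8–20 mg/mL NAC, so contact angles in that range would mix grafting with damage.

Sulfur won't sort this out. At 8 mg/mL there is thinning with no sulfur jump. At 12–20 mg/mL sulfur climbs severalfold, but around half sits on the gold, most likely because some chitosan has gone. Your apparently best-grafted slides would be damaged ones.

Also drop slides with a 162 eV peak or noticeably more gold than your low-NAC samples. Run one with just EDC and sulfo-NHS in buffer, since those add about 3 nm and could hide a small loss.

For coupling, use 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES at pH 6.5, for an hour at 37 °C. I would run 1, 2 and 4 mg/mL and plot contact angle against the free-thiol peak at 164–165 eV.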